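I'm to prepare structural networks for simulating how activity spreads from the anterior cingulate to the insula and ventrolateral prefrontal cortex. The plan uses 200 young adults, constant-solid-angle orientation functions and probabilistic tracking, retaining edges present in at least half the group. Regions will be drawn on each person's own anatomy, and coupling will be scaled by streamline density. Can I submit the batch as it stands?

Misplaced atlas borders would be most people's first worry, but our regions are individually drawn.

The weak spot is using agreement among people to validate edges that must be traced through stronger structures. A majority vote removes random errors. When the same large signal hides the same small one in most individuals, the vote makes the omission permanent.

My lateral edges cross the cingulum, forceps minor and anterior thalamic radiation, whose front-to-back orientations pull streamlines away. The insular edge is likely to fall below our threshold. The simulation would then need indirect relays to reach the insula, and I might present that as a discovery.

The batch needs a check before thresholding. I'll run it unmodified and look for streamlines passing laterally and turning back through the extreme capsule. If they're uncommon and the crossing is mainly anterior–posterior, I'll align everyone and sample a few hundred common directions. Inside that deep frontal white matter, I'll use F′ = F / SD, where F is a person's amplitude for one voxel and direction, and SD is its standard deviation across people.

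With settings unchanged, I'll take densities from probabilistic tracking and inspect the paths deterministically against tracer anatomy. There's no human ground truth, and no test with multi-tissue deconvolution, so I'll simulate on both the original and the reweighted networks.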